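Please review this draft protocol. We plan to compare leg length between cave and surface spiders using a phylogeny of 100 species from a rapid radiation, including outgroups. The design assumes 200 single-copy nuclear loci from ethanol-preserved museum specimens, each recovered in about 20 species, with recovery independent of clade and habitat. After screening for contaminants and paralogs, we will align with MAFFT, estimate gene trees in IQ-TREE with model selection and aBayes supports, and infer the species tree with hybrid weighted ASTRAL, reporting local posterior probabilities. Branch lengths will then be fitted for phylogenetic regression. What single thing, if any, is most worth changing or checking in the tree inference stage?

Your screening addresses contaminants and paralogs, and MAFFT with IQ-TREE is a reasonable route to gene trees. Degraded museum DNA may give poorly resolved trees, but hybrid weighting reduces the influence of unreliable quartets. A rapid radiation also implies incomplete lineage sorting, which justifies a coalescent summary method.

The harder issue is overlap. Each species appears in about 40 loci, which sounds comfortable, but a given pair shares about eight, a trio about 1.4, and a quartet about 0.25. Nearly four fifths of all possible quartets will therefore appear in no gene tree. Deep branches can draw on many alternative representatives, whereas resolving three closely related species depends on the one or two loci containing all three. Recovery that is independent of clade and habitat protects against systematic gaps and supports convergence given enough loci, but it does not make 200 enough.

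This matters for ASTRAL because it maximises summed quartet agreement. With such sparse input, quite different trees can score similarly, and support weighting cannot replace absent quartets. Local posteriors will flag some weak branches without improving them. Misplaced species could then alter the apparent number of cave origins and the cave versus surface contrasts in your regression.

Some summary methods are designed with heavy missingness in mind. As I recall, weighted TREE-QMC, which normalises quartet contributions as it divides up the taxa, holds up better than weighted ASTRAL on very incomplete gene trees. That advantage is from memory and may vary with the dataset, but the method can use your existing trees and supports at little cost.

The step most worth changing is therefore the reliance on ASTRAL alone, which carries a substantial risk of a wrong topology at 20% occupancy. Infer the species tree with hybrid weighted TREE-QMC as well, and run the regression on both trees. Neither can resolve branches that no locus informs, so treat any habitat effect that depends on those branches as unsettled.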